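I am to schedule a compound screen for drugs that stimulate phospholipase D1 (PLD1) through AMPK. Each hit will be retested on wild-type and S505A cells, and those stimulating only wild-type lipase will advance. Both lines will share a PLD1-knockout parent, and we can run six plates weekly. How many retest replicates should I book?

Endogenous PLD1 could blur the comparison, but the knockout parent disposes of that. What matters more is that every decision depends on a modified protein remaining competent. An edit aimed at one property can spoil others that rely on the same structure. GFP stripped of lysines to escape degradation in yeast, for example, accumulates poorly, possibly through misfolding, and makes a poor aggregation reporter.

My S505A line is the reporter that may be unable to report. With a dead lipase, every PLD1 activator would stimulate only wild type and seem to work through AMPK. More replicates would just make me surer of the mistake.

I'll book construction of S505Q first. Alanine at Ser-505 reportedly eliminates basal activity, for no established reason, whereas glutamine blocks phosphorylation and maintains activity. Since the evidence is slight, I'll run untreated mutant, wild-type and empty-vector cells, with PLD1 expression matched. Any untested site we add gets both alanine and glutamine in this pilot. I'll accept a mutant whose vector-subtracted activity is near wild type, and calculate replicate numbers from that line's variation.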